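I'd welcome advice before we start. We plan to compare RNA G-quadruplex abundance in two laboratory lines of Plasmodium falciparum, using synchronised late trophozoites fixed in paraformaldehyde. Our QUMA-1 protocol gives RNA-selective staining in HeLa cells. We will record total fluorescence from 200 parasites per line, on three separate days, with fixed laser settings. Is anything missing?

Your evidence for what the stain recognises comes from one species, and your measurements will come from another. Markers often pick up extra targets on such a move, and the intended target is then credited with the lot. Immunologists who take mouse panels to rat spleen overcount T cells this way, because many rat B cells also display the T-cell marker CD4.

For QUMA-1 in fixed P. falciparum, the extra contribution is from DNA. Much of the signal is nuclear and DNase-sensitive, and just part is RNase-sensitive. Both your totals would overstate RNA, and a reproducible difference between lines could be a difference in DNA staining.

What's missing is a set of nuclease controls for each line, since the HeLa selectivity doesn't appear to transfer. After fixing and permeabilising, give separate slides DNase at about 0.12 U/µl, RNases A and T1, or buffer alone for an hour at 37°C. Follow with 1 µM QUMA-1 and DAPI, which locates nuclei and shows whether DNase worked. Compare the lines on signal that resists DNase but is lost with RNase. Without those slides, report only dye fluorescence, and make no claim about RNA quadruplex abundance.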